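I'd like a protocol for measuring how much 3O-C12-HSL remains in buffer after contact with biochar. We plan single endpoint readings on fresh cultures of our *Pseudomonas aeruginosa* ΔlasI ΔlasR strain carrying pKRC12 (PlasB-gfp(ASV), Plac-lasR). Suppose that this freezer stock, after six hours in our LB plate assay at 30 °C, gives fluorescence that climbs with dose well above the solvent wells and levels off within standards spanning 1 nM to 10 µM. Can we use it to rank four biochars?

Yes, use that stock. Relying on plasmid lasR is a problem when the cassette fails to replace the chromosomal gene, as in PUPa3, where a lasR deletion carrying pKRC12 stays dark even with plenty of signal. Results differ between labs, so each pairing of host and plasmid needs checking. The dose response you describe is that check, and it also establishes your working range and reading time.

1. Mix equal masses of each biochar with equal volumes of the same signal solution, in triplicate. Keep the buffer slightly acidic and check its pH with biochar present, because alkali inactivates the signal.
2. Include signal without biochar to account for handling losses, and each biochar without signal to provide blanks.
3. After a fixed contact time, spin out the solids and collect the liquid.
4. Grow the reporter from your stock with plasmid selection, then dispense it into LB at your usual starting density.
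5. Add several dilutions of each sample. Put the full standard series and solvent controls on every plate, matching buffer and solvent content throughout. Spike some biochar blanks with a known dose to see whether leached material alters the reading.
6. Incubate for six hours at 30 °C, then read fluorescence and OD. Subtract the medium blanks, divide fluorescence by OD, and subtract the corresponding value for the solvent control.
7. Fit the standards and interpolate only samples on the rising part of the curve. Multiply each result by its total dilution factor.
8. Calculate the fraction removed as 1 − (concentration with biochar ÷ concentration without biochar).

Each well starts with uninduced cells and is read once, so the time needed for GFP to fade has no bearing on the result. Go ahead with the double deletion, and rank the biochars by mean fraction removed.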